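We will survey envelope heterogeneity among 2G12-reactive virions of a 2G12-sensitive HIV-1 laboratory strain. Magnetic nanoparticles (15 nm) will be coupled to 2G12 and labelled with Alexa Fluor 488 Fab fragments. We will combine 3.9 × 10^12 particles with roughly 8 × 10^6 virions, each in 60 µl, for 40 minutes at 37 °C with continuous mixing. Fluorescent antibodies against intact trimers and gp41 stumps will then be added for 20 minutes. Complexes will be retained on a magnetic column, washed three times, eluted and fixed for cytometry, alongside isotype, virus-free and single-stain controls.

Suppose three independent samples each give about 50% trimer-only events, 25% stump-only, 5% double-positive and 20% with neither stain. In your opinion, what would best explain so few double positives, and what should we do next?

Let's follow one virion. It is surrounded by roughly 50 nM nanoparticles, about 500,000 per virion, so its accessible gp120 should be bound within minutes. Could one capture round miss the mixed virions? With 55% trimer-positive and 30% stump-positive, independence predicts 16.5% doubles. To get our pattern, we would have to selectively lose over nine-tenths of them, which is implausible when they carry trimers that 2G12 binds.

During the hour of incubation, our virion might shed some gp120, but partial shedding would tend to create doubles. It then meets the stains with only around ten spikes, some obscured by nanoparticles, so it may be missed in either colour. That helps explain the unstained 20%, but independent misses would not push doubles below the chance expectation.

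Our best explanation is therefore real segregation: among 2G12-reactive virions, some carry mainly intact trimers and others mainly defective envelope. Since 2G12 cannot bind a bare stump, our stump-only virions must retain some gp120 that the trimer antibody does not report.

Next, we should confirm the pattern with another trimer antibody, then deplete the stock with the stump antibody and compare the remaining infectivity with a mock depletion. Segregation predicts that we remove particles but disproportionately little infectivity.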